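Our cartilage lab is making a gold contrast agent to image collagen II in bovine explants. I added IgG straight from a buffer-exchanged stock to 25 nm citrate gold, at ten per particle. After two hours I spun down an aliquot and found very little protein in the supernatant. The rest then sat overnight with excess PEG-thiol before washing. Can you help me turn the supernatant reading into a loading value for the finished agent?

Your supernatant was sampled before the PEG-thiol went in, so it describes only the initial adsorption. Unanchored IgG can bind well, even with surface to spare, and still be undetectable after overnight backfilling and washes. Exchange with thiol is the likely cause. The outcome varies among groups, so look for protein in your later supernatant and measure the finished particles directly.

Alongside that, prepare a tethered batch, which should retain something like half its input. Incubate 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with IgG at 2.5:1 in HEPES-buffered saline (pH 8.6) overnight at 4 °C. Allow two hours at 4 °C for its sulfur end to attach to fresh gold, then backfill and wash.

For both batches, obtain particle molarity from A₄₅₀ / (1.1 × 10⁹) with a 1 cm path. Free the protein using DTT and SDS (95 °C, 15 minutes), remove the gold, and quantify it by fluorescently stained SDS-PAGE against plain and PEGylated IgG. Loading equals (protein mass / molar mass) / moles of particles. If no band appears, your dimmest visible standard sets the ceiling.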